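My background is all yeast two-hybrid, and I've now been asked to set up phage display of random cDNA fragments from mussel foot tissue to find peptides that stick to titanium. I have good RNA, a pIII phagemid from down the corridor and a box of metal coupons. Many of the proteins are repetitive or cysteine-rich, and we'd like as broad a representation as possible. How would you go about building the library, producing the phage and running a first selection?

I'd build a short-fragment library, filter it for open reading frames and follow selection by deep sequencing. E. coli won't supply the DOPA or phosphoserine behind much mussel adhesion, so you'll find peptides that bind unmodified.

- Sequence the phagemid to check its frame, leader and any amber stop.
- Fragment poly(A) RNA, random-prime, and add directional adapters to 100 to 300 bp cDNA. Minimize PCR to preserve repeats.
- Filter through a beta-lactamase fusion vector, since most inserts won't read through, then subclone into TG1, aiming for 10^7 to 10^8 transformants. Keep an unfiltered pool because filtering loses some cysteine-rich fragments.
- Expand on plates with 2% glucose at 30 °C. Infect a liquid culture at OD600 0.5 with a 10 to 20-fold excess of M13KO7, grow overnight at 25 to 30 °C with both antibiotics and no glucose, then PEG-precipitate twice. Titer on TG1 alongside an empty-vector prep.
- Incubate 10^11 phage with a cleaned, BSA-blocked coupon for an hour in TBS with 0.1% Tween. Avoid phosphate and milk, which compete for titanium oxide.
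- Wash ten times and move the coupon to a fresh tube to leave plastic binders behind. Elute for 10 minutes in glycine at pH 2.2, neutralize and infect TG1.

Run three rounds, sequencing the input and each output, then compare individual hits with empty phage. If cysteine-rich families are missing, try T7 display, which avoids secretion.

If the library titers several logs below empty vector, one unproven possibility is that phagemids are spreading harmful inserts between cells through F pili. Try producing phage by electroporating the plasmid pool, at threefold coverage or more, into an F-minus strain such as DH5alpha already carrying a gene 3-deleted helper (your phagemid must encode full-length pIII).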